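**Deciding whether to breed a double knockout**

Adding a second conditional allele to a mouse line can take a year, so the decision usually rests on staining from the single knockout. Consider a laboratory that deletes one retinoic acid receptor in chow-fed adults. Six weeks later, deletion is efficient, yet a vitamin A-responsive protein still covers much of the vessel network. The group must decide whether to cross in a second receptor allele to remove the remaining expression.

Postpone the cross. Chow induced the protein before deletion, and leftover expression can imitate a compensating receptor for weeks. Instead, rear a cohort without vitamin A from late gestation, delete the receptor, and then restore the vitamin, keeping some mice of each genotype depleted. Compare the rise on refeeding between genotypes. If controls recover normal staining and knockouts barely respond, induction needs the first receptor. A substantial rise despite verified deletion supports testing a second. Evidence across targets is thin, so confirm that depletion lowers yours, and treat maintenance as a separate question.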